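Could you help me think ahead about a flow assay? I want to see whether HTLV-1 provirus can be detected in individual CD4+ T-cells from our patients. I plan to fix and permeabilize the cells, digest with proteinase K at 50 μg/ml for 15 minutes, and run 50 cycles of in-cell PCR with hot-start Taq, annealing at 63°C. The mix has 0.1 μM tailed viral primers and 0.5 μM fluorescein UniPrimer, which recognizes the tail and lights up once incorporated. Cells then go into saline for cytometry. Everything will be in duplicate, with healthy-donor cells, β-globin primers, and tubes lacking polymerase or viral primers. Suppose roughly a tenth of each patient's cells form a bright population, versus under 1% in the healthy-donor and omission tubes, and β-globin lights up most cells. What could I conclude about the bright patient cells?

Fifty cycles could certainly put UniPrimer into primer dimers or misprimed products. However, your healthy-donor cells get the same primers and cycling, and stay under 1%. Patient cells may be more activated or fragile, but that would have to raise the artefact more than tenfold, in a distinct subset of every sample. Nicked DNA is an unlikely route, because the label is on a primer and repair synthesis won't incorporate it. The tubes lacking polymerase or viral primers also argue against autofluorescence and probe trapping.

One error doesn't cancel: only patient tubes contain viral amplicon, which could leak into uninfected neighbours. Extensive transfer would tend to brighten the whole population or produce a smear, though, so a separate bright tenth favours product staying mostly where it was made. Mixing infected cells with marked uninfected cells would measure any transfer.

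You could reasonably conclude that the bright cells carry HTLV-1 proviral sequence and that the assay detects it in individual cells. A tenth of CD4+ cells is biologically plausible, and β-globin shows that most cells support amplification. Treat the percentage as approximate, and bear in mind that brightness doesn't establish copy number, an intact provirus or viral expression.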